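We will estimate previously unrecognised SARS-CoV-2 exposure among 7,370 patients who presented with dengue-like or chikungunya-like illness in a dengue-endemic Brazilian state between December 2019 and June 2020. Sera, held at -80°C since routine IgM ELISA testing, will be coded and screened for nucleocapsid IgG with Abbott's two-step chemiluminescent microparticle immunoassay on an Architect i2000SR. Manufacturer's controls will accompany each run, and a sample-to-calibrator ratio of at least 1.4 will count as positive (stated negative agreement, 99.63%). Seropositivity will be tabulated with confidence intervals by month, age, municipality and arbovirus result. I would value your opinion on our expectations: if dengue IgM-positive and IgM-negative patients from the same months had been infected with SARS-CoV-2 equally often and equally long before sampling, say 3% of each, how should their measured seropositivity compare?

This assay captures antibodies on recombinant SARS-CoV-2 nucleocapsid, washes away unbound serum, and then detects IgG. Dengue cross-reactivity is a natural thought, but dengue is a flavivirus with no closely related antigen, and the wash and IgG-specific detection limit nonspecific interference. Appreciable excess positivity is therefore unlikely, and your earliest sera offer a convenient check. Equal time since infection also means that sensitivity should match between groups.

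Assuming roughly 90% sensitivity, 3% infection gives 2.7% true positives plus about 0.4% false positives. Both groups should therefore measure about 3%, differing only within sampling error, and both would read lower if many infections were under two weeks old.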